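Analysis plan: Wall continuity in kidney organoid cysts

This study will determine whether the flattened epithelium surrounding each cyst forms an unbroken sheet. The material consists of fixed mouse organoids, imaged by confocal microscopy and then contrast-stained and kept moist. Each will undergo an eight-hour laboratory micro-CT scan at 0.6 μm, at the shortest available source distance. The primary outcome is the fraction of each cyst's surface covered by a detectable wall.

All sample tubes will be jacketed in layers of reflective Mylar. Without this protection, radiant heat may weaken the wall's signal or collapse it, creating apparent defects that would be scored as biology. Equilibration and projection registration are insufficient, because heating continues throughout acquisition and can alter the tissue's shape.

Organoids will be placed in just-melted cocoa butter in 4 mm straws. After it hardens, a few layers of film will be secured outside the imaging field and rotational clearance verified. Scanning will start once matching-angle projections, separated by several minutes, agree. Continued motion will prompt extra layers or a longer source distance.

Walls will be segmented by grey value. The embedding fat is expected to appear featureless despite its crystallinity, so background correction will be reserved for observed voids or texture. Coverage will equal wall-covered area divided by total cyst surface area. Histology will verify the epithelium, and the confocal images will reveal preparation shrinkage.

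Because the jacket's benefit is not well established, a surplus organoid will be imaged jacketed first and uncovered second.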